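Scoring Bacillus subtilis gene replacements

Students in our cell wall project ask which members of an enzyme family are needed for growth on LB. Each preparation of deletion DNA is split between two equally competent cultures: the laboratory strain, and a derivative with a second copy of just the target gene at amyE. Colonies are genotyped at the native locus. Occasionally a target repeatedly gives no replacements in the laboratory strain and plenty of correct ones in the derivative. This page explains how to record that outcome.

1. Consider whether the DNA or locus could be at fault. When empty plates are the only evidence, a gene stays undetermined, because technical defects recur with each attempt.
2. Note the correct replacements in the derivative. The same DNA works at the same locus whenever a spare copy is present, so that concern does not apply.
3. Record the gene as essential on LB at the temperature used, as normal. Cite both transformations, because the rescue by the second copy is what ties the missing colonies to loss of the gene.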